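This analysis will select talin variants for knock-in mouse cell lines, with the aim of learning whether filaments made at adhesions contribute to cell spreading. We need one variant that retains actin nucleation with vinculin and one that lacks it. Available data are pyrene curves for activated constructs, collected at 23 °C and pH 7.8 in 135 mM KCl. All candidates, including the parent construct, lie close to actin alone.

Before ranking any variant, we will remeasure with temperature, pH and salt jointly set to 37 °C, pH 7.0 and 100 mM KCl. Salt alone can suppress even the parent's nucleation, making functional variants look defective, whereas warm, neutral conditions favor assembly. Scores will be maximum slopes divided by matched actin-only slopes. Each preparation will also receive an activity check at 25 mM KCl, pH 7.8 and 20 °C, and double negatives will prompt checks of quality and activation. Because activated constructs may not predict cellular behavior, finalists will be retested with profilin.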